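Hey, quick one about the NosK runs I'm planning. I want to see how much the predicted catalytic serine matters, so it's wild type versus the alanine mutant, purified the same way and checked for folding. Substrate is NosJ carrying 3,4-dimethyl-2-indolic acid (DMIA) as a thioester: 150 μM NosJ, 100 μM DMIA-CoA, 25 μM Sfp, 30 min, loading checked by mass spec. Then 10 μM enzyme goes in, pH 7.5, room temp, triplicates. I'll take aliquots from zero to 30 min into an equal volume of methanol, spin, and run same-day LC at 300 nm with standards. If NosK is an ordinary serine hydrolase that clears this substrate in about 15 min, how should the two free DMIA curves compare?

I first ask what else could release DMIA. Spontaneous hydrolysis and free acid in the DMIA-CoA stock should be the same in both reactions, and this conjugated thioester should be fairly stable for 30 minutes at pH 7.5. Excess NosJ and confirmed loading also leave little DMIA-CoA as an alternative substrate.

The quench might not cancel, since any activity surviving in 50% methanol would affect only wild type. But precipitation and spinning should largely stop it, and appreciable survival would show as a raised zero point. That could distort the rate without reversing the comparison.

Could the mutant retain visible activity? Wild type manages about ten turnovers in 15 minutes. Losing the nucleophile typically costs a thousandfold or more, leaving roughly 0.2 μM product or less at 30 minutes. Even a hundredfold loss gives only a few micromolar.

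So I expect wild-type free DMIA to rise promptly and plateau by about 15 minutes, near the amount loaded, at most about 100 μM in the reaction or 50 μM after methanol. The folded alanine mutant should stay nearly flat at background. That would show the serine is critical, while giving only a lower bound on the fold loss.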